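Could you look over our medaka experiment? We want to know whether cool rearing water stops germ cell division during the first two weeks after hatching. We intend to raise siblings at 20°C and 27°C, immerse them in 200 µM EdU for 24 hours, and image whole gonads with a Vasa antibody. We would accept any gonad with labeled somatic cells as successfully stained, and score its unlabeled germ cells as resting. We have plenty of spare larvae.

Change the acceptance rule first. Labeled soma shows that EdU entered and was detected, but it does not show that dividing germ cells would label. In larval zebrafish, they can multiply and remain unlabeled after an exposure like yours. Results differ between labs, and medaka may behave differently, so treat this as a risk to test.

1. Establish when germ cells are multiplying. Count Vasa-positive cells through whole gonads of untreated larvae every two days at both temperatures. Use optical sections 5 µm apart, taking care to count each cell once.

2. Within an interval of clear growth, run your EdU protocol on about ten warm-reared larvae, alongside vehicle-only siblings. Stain both groups for EdU, Vasa and the mitotic marker phospho-histone H3 (pHH3). Rising counts without germ cell labeling mean that EdU is missing proliferation.

3. Stain unexposed larvae from both temperatures for pHH3 and Vasa. A starting recipe from zebrafish is fixation in 4% paraformaldehyde overnight at 4°C, followed by pHH3 detection with an HRP-conjugated secondary and tyramide. Include a no-primary control.

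4. Score the percentage of germ cells with pHH3 throughout the nucleus. Match ages closely and record developmental stage, since cooling slows development. The percentage is a relative index, and it measures neither S phase nor division rate. The high values possible in zebrafish may not carry over.

5. Let the pilot choose your readout. If germ cells label reliably, keep EdU, reducing the exposure if it lowers their pHH3 signal or numbers. If pilot counts turn out flat and pHH3 is scarce, the negative may be real, so repeat at a stage with clear growth. If only the soma labels while germ cells accumulate, do not assume that more EdU will help, because the exposure itself might stall replication. In that case, compare the temperatures using pHH3 and counts.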